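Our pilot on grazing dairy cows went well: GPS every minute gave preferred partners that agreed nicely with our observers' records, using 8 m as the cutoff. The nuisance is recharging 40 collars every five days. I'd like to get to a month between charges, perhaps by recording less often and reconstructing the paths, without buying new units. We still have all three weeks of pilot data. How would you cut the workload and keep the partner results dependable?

I'd try synchronised fixes every 10 minutes and score partners directly from those. Skip reconstruction, since errors between fixes can easily exceed 8 m. Smoothing each cow's path separately may even erase contacts you did record, and close partners have the most to lose.

First thin the pilot to 5, 10, 15 and 30 minutes, keeping identical times for all cows. Calculate each pair's proportion of shared fixes within 8 m, and choose the longest interval that preserves top partners and agreement with your observers. Exclude milking and yarding, and switch GPS off then if possible.

Next, run five or six collars on that schedule until flat, with some observer checks. Battery life won't scale proportionally, and sleeping between fixes can worsen accuracy, which thinning won't reveal.

If either disappoints, keep one-minute fixes but record for about three hours daily, rotating the same window across the day for the whole herd.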